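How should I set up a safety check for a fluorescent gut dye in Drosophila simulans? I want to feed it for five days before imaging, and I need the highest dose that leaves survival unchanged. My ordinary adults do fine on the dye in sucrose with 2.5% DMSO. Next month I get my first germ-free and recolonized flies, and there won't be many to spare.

Most people would keep the recipe and add a sucrose-only control. But 2.5% DMSO alone can kill germ-free flies, and that control would merely explain why you lost your batch.

Drop to 0.25% for everyone, ordinary flies included, using 25 µL of fully dissolved 400× dye per 10 mL. The evidence is narrow and may not transfer to your species, so first compare vehicle with plain sucrose for five days in each group. Include the recolonized flies, which can also be sensitive. Go lower if survival suffers, then judge dye doses against each group's vehicle.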